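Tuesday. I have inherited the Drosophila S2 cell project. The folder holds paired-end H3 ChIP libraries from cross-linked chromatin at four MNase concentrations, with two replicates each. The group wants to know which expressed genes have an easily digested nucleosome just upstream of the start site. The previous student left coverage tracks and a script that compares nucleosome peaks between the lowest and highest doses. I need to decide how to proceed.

That script assumes the particles survive the lowest dose intact. Fragile ones will already be in pieces, leaving no full-length peak to lose. Including every length won't rescue them, because intact nucleosomes vastly outnumber the pieces. So I'll return to the alignments, extract inserts below 140 bp, and scale each digest to a million of its own short inserts. I'll find my candidates in the lowest-dose track, then require their signal to decline as the dose climbs. Until I've looked there, I won't call any promoter depleted.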